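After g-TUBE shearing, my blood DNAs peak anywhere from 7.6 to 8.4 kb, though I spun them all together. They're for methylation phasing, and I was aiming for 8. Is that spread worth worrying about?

No, that's a good result. A range of 7.6 to 8.4 kb is within 5% of your target, which is normal for g-TUBEs spun together and comparable to the sizing error of a TapeStation or similar instrument. It won't make a meaningful difference to phasing, which will depend more on coverage and each donor's spacing of heterozygous variants.

Carry on with the library prep without reshearing, and keep the same speed, time, volume and approximate DNA concentration for later batches.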